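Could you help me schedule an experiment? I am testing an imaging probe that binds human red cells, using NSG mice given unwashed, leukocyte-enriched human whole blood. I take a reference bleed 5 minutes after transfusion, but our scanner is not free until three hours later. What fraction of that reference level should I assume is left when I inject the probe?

Plan for a level above your reference. At 5 minutes, part of the dose is already held outside the circulation, and with this product those cells seem to come back over 2–4 hours. Applying a decay correction would probably move your estimate the wrong way.

Keep the three-hour slot, but avoid an overnight delay, when few cells will remain. The size of the rise is poorly established, so bleed again just before giving the probe. Divide that human red cell frequency by the reference frequency, and use the measured factor even if it exceeds one.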